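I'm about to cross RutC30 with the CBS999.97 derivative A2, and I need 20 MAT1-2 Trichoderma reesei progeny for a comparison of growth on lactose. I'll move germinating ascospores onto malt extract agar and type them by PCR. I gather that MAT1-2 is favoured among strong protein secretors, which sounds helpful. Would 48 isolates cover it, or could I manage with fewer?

Most people would double the 20 and add a few spares, as you have. In this cross, though, 48 isolates will give you only about a dozen MAT1-2 strains. That type accounts for roughly one offspring in four, even if you rescue every spore that germinates.

What you heard about secretors describes a rise from that low starting point. MAT1-2 is more common among better producers, yet it is outnumbered even in the best third. Your picking has to be sized from the whole population.

Divide 20 by 0.25 to get 80 isolates on average. Raising that to 110 gives about a 95% chance of reaching 20, as long as the quarter holds in your batch. Count only cultures that grow, take all the germlings from each plate you use, and run both parents in the PCR.

RutC30's mutations or rearrangements might kill spores carrying linked alleles, although that idea is untested. The numbers are the same whatever the reason, so pour plates for 110 viable isolates.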